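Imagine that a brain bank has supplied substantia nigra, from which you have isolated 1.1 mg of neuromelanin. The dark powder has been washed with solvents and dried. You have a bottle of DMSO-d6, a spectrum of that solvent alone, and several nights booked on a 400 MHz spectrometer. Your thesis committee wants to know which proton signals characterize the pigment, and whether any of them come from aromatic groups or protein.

The spectrum you will see arises from the small portion that enters solution, around 50 µg per milligram. Compounds clinging to the powder dissolve alongside it, and even traces can rival so little pigment. If you extract once and accept everything missing from the blank, you will overstate aromatics and protein.

Begin by stirring the powder very slowly in 0.7 mL of DMSO-d6 for 48 hours. Skip sonication, which is unnecessary and has untested effects. Centrifuge, take only clear liquid, and save the solid. Collect about 8,000 scans with WATERGATE water suppression, adjusting for signal-to-noise at 5.1 ppm, and apply 1.5 Hz line broadening.

Now comes the step that matters most. Extract that very same solid two or three more times with fresh solvent, keeping the acquisition unchanged. Dolichol should keep appearing at 1.6, 2.0 and 5.1 ppm. The tempting aromatic peak at 7.2 ppm washes out, so you cannot call it melanin. So do peaks at 3.7, 4.6 and 5.5 ppm, probably from associated protein.

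Next, run water-suppressed DOSY, starting with a 200 ms diffusion time, 2 ms gradients and 32 gradient strengths. Question anything that outruns the 5.1 ppm signal, and watch for contaminants at 6.5, 8.2 and 8.5 ppm.

Use COSY and HSQC to connect 5.1 ppm with protons at 2.0 ppm and carbon near 125 ppm. Signals at 0.85 and 1.2 ppm belong to other, saturated chains.

For size, convert the diffusion coefficient D into r = kT/(6πηD), then M = (4/3)πr³ρN. Use Boltzmann's constant k, absolute temperature T, viscosity η of 2.2 mPa·s at 25 °C, density ρ of 1 g/cm³ and Avogadro's number N, in consistent units. Assuming spheres, expect roughly 1.4–52 kDa.

Tell your committee that you mainly see lipids and cannot measure melanin content. Persistence only suggests covalent attachment, and free dolichol diffuses like the smallest components. If material allows, examine the residue by high-resolution magic-angle spinning NMR.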